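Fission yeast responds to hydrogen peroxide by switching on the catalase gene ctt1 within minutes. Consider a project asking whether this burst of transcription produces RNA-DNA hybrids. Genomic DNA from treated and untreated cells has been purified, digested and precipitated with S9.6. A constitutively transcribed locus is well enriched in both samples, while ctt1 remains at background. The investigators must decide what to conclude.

These data leave the question open. S9.6 recovers only hybrids that outlast purification and digestion, and those at abruptly activated genes may be too fragile. Survival at a constitutive locus cannot establish survival at ctt1.

The remedy is to trap a hybrid-binding protein in place before the cells are opened. For this procedure, R-ChIP, express FLAG-tagged RNase H1 and prepare a matching empty-vector strain. Sample both with and without peroxide, adding formaldehyde to 1% directly to the growing cultures for 10 minutes. Quench with glycine, shear the chromatin and immunoprecipitate the tag. Reverse the crosslinks and measure recovery relative to input by qPCR.

Look for a peroxide-dependent gain at ctt1 above both intergenic DNA and the treated empty-vector strain, which reveals nonspecific recovery of active genes. Avoid normalizing to housekeeping genes, because stress may repress them.

Support for this approach is narrow and comes from budding yeast heat shock. Binding also reports hybrids only indirectly, so test whether an associated phenotype strengthens in a THO mutant and weakens with excess RNase H1.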